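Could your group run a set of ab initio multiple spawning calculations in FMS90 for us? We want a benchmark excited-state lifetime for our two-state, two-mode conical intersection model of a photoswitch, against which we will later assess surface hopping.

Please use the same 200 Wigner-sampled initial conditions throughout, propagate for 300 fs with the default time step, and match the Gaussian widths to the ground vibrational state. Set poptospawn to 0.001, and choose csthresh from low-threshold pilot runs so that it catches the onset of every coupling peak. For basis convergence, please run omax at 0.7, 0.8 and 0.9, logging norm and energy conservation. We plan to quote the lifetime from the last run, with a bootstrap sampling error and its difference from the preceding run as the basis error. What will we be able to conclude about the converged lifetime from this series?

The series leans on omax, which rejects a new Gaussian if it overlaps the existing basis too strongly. Before assuming that a higher value admits more children, we should ask where else the code uses that number. FMS90 also requires the overlap between parent and child at the spawning point to exceed omax, which is a finding from only a few numerical experiments and does not follow from the theory. A low value rejects children as redundant, while a high one rejects them as too unlike their parents. Either extreme can hold population in the excited state, without disturbing norm or energy conservation.

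Your series moves toward the high extreme. A longer lifetime at 0.9 would probably reflect lost spawns, and even agreement with 0.8 would not demonstrate convergence. I would not quote that run or use the difference as a basis error.

The practical range is about 0.4 to 0.6, so I would run both ends and the midpoint on your 200 initial conditions and report the midpoint lifetime if all three agree. Since this will be a benchmark and has only two modes, I would confirm it with exact wavepacket propagation before judging surface hopping.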